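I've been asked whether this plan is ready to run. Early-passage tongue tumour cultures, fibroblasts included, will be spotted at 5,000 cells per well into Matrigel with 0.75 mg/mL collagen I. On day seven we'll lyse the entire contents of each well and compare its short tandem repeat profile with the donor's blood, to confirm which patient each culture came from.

I notice contractile cells packed into a soft support for a week. Such cells can gather up a fibrous gel, probably by gripping its strands and pulling. In cultures like ours, added collagen tends to wreck the gel at about five days, so a fall in tumoroid area can pass for a treatment response.

That may well happen here, but it can only mislead me if my answer depends on size, shape or position. I'm reading inherited DNA markers from everything in the well, and a shrunken clump carries the same alleles as a spreading one. The plan is ready. I'll keep the collagen, lyse on day seven and match the profiles as usual.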